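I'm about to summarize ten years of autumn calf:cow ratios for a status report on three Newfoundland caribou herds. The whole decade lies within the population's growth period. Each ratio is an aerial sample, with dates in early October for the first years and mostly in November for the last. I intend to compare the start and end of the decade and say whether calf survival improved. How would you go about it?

Your dates drift from October into November. In this population's growth period, a month's delay goes with about 10 extra calves per 100 cows on average, enough to mimic improved survival.

Fit ratio against day of year, herd and a linear year trend. Multiply both 95% limits of the day coefficient by the days separating your early and late surveys. Expect wide limits, since date and year move together. Report improvement only if the rise exceeds both products with room for sampling error. Otherwise, write that the decade's counts do not establish a change.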